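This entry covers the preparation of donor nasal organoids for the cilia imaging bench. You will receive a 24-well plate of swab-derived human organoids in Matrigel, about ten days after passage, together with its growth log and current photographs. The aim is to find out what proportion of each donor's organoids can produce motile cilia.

1. Feed only Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin on days 0 and 2. This opens nasal organoids, which otherwise mostly stay solid and show few cilia.
2. Confirm larger lumens on day 4, because cilia point inward and probably need that space.
3. Then give complete PneumaCult-ALI with 10 µM DAPT every two days to drive ciliation.
4. Score beating on days 10–14, counting every organoid so that failures show.
5. Compare with wells that skipped step 1, since its benefit varies between laboratories.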